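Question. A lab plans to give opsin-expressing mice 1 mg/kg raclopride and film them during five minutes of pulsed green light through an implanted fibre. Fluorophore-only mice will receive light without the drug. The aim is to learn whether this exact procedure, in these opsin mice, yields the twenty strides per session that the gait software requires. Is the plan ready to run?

Model answer. The controls meet the light in a different state from the experimental animals, and a stimulus that does nothing alone can act once a second influence is present. Certain gut T cells, for example, make almost no interferon-γ on standard stimulation unless first primed with the signal IL-23.

Likewise, opsin-free mice that ignore laser light when undrugged can move more during it under raclopride. Anyone crediting the walking to the opsin would therefore need drugged controls.

This lab, however, asks only whether the procedure supplies enough strides. A stride counts whether the opsin or the visible flash provoked it, so dividing the total between those causes could not change the answer. The plan is ready. Run it as written, count the usable strides in each session, and compare the counts with twenty.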